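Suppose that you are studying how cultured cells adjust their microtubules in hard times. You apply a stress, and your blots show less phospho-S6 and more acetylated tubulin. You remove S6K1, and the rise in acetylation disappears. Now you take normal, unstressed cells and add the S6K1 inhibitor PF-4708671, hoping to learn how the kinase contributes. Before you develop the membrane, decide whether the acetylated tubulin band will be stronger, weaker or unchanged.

The best prediction is weaker. To see why, ask four questions of each treatment: how much kinase is there, is it active, is it phosphorylated, and where is it?

If you said stronger, you equated two inactive states. Stress that suppresses mTORC1 leaves Thr389 bare, but this inhibitor increases its phosphorylation. If you said unchanged, you assumed that the remaining protein keeps its other jobs. Yet phosphorylated S6K1 reportedly favors the nucleus, and our working model assigns the acetylation job to the bare, cytoplasmic form.

Test this by varying dose at about three hours and varying time at about 10 µM, alongside vehicle and stress controls. Express acetylated tubulin relative to total tubulin, then relative to vehicle. Measure phospho-S6 to verify inhibition and phospho-Thr389 to distinguish the two states, each against its total protein.

Hold the model loosely, because its generality is untested, and lost catalysis or another drug target could also explain a decline. Knockout cells and mutant rescue can probe those alternatives. Do not carry the prediction over to rapamycin, which lowers Thr389 phosphorylation.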